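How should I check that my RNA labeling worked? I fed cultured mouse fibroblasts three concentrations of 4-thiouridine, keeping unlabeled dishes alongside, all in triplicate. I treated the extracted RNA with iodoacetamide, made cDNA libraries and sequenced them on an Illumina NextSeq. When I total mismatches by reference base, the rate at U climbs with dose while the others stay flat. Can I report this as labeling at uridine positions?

Yes, your reading is sound.

A pooled rise at U deserves suspicion when it comes from nanopore direct RNA sequencing with R9.4.1 pores and Guppy. There, U is already the least reliable call, and it can collect most of the extra errors even when the modification is on C. Such data require normalizing each position to unmodified controls and counting the bases at the most affected sites.

You sequenced cDNA on an Illumina instrument, so that bias has no way to enter. Alkylated 4-thiouridine leads reverse transcriptase to insert G opposite the labeled nucleotide itself, which appears as a T-to-C change at that position.

Carry on with the standard analysis. Filter out low-quality base calls, mask your cells' genetic variants, and orient the counts to the transcribed strand. For each library, divide the T-to-C conversions by the total coverage at reference T, then subtract the mean rate from the unlabeled dishes. Plot that against concentration with the replicates shown, and confirm that T-to-C changes account for the increase.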